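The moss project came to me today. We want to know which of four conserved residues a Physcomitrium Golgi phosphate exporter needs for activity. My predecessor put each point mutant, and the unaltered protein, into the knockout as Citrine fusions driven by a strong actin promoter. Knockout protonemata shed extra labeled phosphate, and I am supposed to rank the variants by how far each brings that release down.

That ranking assumes more activity always means less release. With this promoter, a fully active variant could shed as much as the knockout, probably because a trace of it reaches the cell surface. I might then call a dispensable residue essential. Healthy colonies and Golgi dots would not warn me.

I will rebuild the set under the native promoter, keeping at least two lines per construct with transcript near wild type. After tracer loading and a cold wash, I will chase in unlabeled phosphate and calculate the medium's share of total medium and tissue counts. Wild type and knockout go in every run, and only the new lines enter the ranking.

The actin constructs answer another question, which is whether excess protein adds an exit route. I cannot assume it does for this moss protein. I will test them in wild type against empty vector, check nitrate release for nonspecific leakage, and search for weak surface fluorescence in marker-labeled protoplasts, using the same settings as for the native-promoter lines.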